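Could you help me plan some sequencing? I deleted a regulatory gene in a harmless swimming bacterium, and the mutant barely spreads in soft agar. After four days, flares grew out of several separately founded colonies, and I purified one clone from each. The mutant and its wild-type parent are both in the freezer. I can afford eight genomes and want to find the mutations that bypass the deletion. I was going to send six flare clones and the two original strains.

A quick ranking of the most often mutated genes could name one that merely speeds spreading in any strain. A few days in soft agar can select such mutations even in motile wild type, and your frozen stock cannot reveal them.

First grow independent wild-type colonies beside the mutant, matching medium, temperature, lighting and the four days. Purify clones from their edges exactly as before, even if the edges look ordinary. Then sequence two of these, four independent escapers and both unselected parents.

Subtract each parent's variants from its descendants, checking for large deletions too. Treat genes hit in both backgrounds as probable adaptations to the agar, even if every escaper has a hit. Group the mutant-specific remainder by operon and pathway, since suppressors may each affect a different gene. Favor a pathway whose alteration would counteract your deletion.

Two controls can miss an adaptation, so sequence any doubtful gene in more wild-type edge clones. Evidence on how often this happens is limited. Call your findings candidates until you have rebuilt them in the unselected mutant.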